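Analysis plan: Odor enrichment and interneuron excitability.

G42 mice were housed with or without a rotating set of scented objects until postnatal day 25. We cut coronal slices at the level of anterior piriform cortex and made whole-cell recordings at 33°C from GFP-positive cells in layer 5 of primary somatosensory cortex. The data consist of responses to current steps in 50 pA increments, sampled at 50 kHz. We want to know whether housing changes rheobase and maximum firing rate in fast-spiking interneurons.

We will analyze the labeled cells as fast-spiking parvalbumin interneurons, using standard neocortical measurements. Identity would be in doubt if the line had been taken outside the region where it was characterized, particularly where labeling is sparse or displaced. In piriform cortex, for example, G42 marks high-resistance, adapting cells. Our slices contain that region, but every recorded cell lies in somatosensory neocortex, where the line's identity is established. No additional Cre cohort or classification is needed.

Recordings will pass the usual checks of access resistance and baseline stability, scored blind to housing. Input resistance will be the slope of voltage against current for small subthreshold responses. Rheobase will be the smallest step that evokes a spike, and maximum rate will be the highest spike count divided by step duration. At a typical resistance near 65 MΩ, each increment moves the membrane about 3 mV, so the existing protocol is suitable.

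We will compare housing groups with a mixed model that includes mouse as a random intercept, and report differences with 95% confidence intervals.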